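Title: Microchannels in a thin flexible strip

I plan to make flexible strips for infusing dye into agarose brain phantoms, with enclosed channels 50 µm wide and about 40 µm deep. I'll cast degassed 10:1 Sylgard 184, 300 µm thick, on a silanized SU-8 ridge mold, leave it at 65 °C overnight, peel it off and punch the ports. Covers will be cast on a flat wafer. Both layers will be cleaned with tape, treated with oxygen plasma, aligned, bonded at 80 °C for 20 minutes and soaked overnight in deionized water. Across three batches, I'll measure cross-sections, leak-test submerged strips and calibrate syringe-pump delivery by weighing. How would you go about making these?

The first thing I would consider is whether the channels will stay open. At 50 µm wide and 40 µm deep, they are nearly square, far from the wide, shallow shapes whose roofs sag and stick. The 300 µm casting also leaves about 260 µm of material over each channel, so ballooning should be slight. The sheet will be floppy, but silanization and a full overnight cure should let it peel cleanly, and shrinkage of roughly one or two percent matters little against a plain cover.

Bonding could suffer from dust or from delay after plasma treatment. Tape cleaning deals with the dust, and a featureless cover needs little alignment, so the surfaces can meet while still active. Twenty minutes at 80 °C is a reasonable way to strengthen that bond. Heating does encourage some hydrophobic recovery, but the water soak slows further recovery, and a syringe pump can fill the channels anyway. Water barely swells PDMS, so the soak is unlikely to distort them.

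Pressure also looks manageable. As a rough estimate, water at 1 µL/min needs 1 to 2 kPa per centimeter of channel, well below what a good plasma bond holds. The ports are the likelier weak point because a thin sheet gives tubing little grip, but your submerged leak test should expose a poor connection. PDMS can absorb hydrophobic dyes, although this is a small concern for the charged, water-soluble dyes usually used in agarose. Evaporation could bias weighing at very low flows, but that belongs to ordinary calibration technique and does not affect fabrication.

I would make the strips as you have planned. I am fairly confident the process will give open, sealed channels, and your cross-sections, leak tests and delivery measurements cover the most plausible failures.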